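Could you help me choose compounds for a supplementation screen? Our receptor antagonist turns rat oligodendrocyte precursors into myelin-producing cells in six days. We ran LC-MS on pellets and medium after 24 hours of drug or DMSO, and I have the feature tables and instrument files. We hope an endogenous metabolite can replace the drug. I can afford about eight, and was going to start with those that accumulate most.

Hold the order until you have profiled a second antagonist of that receptor that fails to induce myelin proteins. Confirm that it blocks the receptor in your cells, because a compound that never arrives is a misleading control. Accumulation alone cannot separate differentiation from the drug's other effects.

Run both antagonists and DMSO together, targeting everything that previously rose or fell, apart from medium ingredients. Using ANOVA and Tukey's test, give your first slots to metabolites for which your drug differs from both controls while those controls look alike. Follow with other differences between the antagonists, leaving shared changes until last.

Then reopen the medium files and integrate every candidate at its mass and retention time, with the threshold off. Export can drain a metabolite from the pellet while dilution keeps it out of your medium table. Move up anything rising outside, but reject nothing for being undetectable.

Buy the exact molecules, since near relatives may be inactive, and titrate them against myelin staining and viability. This ranking has little validation, so let that assay decide.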